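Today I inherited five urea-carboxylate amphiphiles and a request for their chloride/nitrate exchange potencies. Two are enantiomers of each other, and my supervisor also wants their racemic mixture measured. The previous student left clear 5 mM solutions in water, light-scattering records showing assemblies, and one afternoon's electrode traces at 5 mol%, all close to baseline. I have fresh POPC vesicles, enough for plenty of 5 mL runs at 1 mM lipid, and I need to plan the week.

First I'll remake every stock at 5 mM in neat DMSO and repeat the negatives. Salts like these can transport chloride when added from DMSO while doing nothing measurable from plain water. More replicates from the inherited vials could simply reproduce a misleading baseline.

Each aliquot will go straight into the stirred vesicles. Prediluting in buffer would turn it back into an aqueous stock.

I'll begin at 10 mol%. The volume is (mol%/100) × lipid concentration × suspension volume / stock concentration, so I need 0.10 × 1 mM × 5 mL / 5 mM, or 100 µL. That makes the sample about 2% DMSO.

Next I'll vary the volume while keeping the stock fixed, since its concentration can affect aggregation. Reaching half-efflux may take more than 15 mol%, so I must go higher before rejecting anything. Every volume needs its own DMSO blank, and leakage in those blanks will tell me where to stop.

For potency, I'll fit blank-subtracted efflux at 270 seconds against dose with the Hill equation and read off the dose giving 50% efflux.

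The racemate needs its own curve. Mixtures can form large aggregates even in DMSO and underperform the better enantiomer. I'll run quantitative proton NMR at 5 mM in deuterated DMSO against an internal standard, looking for the missing signal that indicates large aggregates.

Then I'll check whether solvent matters here at all. The case for DMSO comes from one family, with mixed results elsewhere. Some members are similarly potent from 95:5 water/ethanol in a pH-gradient assay, and the discrepancy has no known cause. I'll run two representatives from DMSO, water and that mixture, using the same electrode assay, dose and vesicle batch. A gap that survives blank subtraction means activity depends on delivery.

My final table will list stock solvent and concentration for every value. If we later need aqueous dosing, I'll test that formulation as well.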